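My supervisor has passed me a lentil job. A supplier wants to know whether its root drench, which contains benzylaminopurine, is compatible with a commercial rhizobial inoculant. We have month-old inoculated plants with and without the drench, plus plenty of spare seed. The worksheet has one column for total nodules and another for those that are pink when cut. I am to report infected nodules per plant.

Benzylaminopurine is a cytokinin, so some swellings may be pseudonodules. In chickpea, mature ones can be pink and have peripheral vasculature without containing rhizobia. That evidence is slim and I cannot assume lentil does the same, but if it does, the worksheet could make an inhibitory drench look compatible. I need to check colour against cells before trusting it.

I will raise three sets to the same age: drench without inoculant, inoculant with solvent only, and solvent alone to expose contamination. The first two give me negative and positive references for timing a stain of 0.05% toluidine blue at pH 4.4.

From each test plant I will count all swellings and section a random sample centrally, without exempting pink ones. I am looking for large central cells with dark purple contents. Only smaller, clear cells across several sections means uninfected, whatever the walls do, and rotten structures are unscorable. Each plant's total times its own infected fraction gives my estimate.

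If the references and sections show that pinkness tracks infection in this lentil at this dose, I can use colour for later batches.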